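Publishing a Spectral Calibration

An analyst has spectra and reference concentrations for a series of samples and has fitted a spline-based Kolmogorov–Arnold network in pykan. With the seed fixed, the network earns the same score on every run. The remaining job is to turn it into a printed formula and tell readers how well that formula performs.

A report based on one conversion would wrongly imply that the seed regenerates the formula. Identical reruns can produce useless formulas even when the network reproduces.

Try about ten seeds, and rerun at least three about six times each, including the worst and your intended choice. Save every formula. From validation predictions of formula (e) and network (n), compute fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))². Select on fidelity and accuracy before testing. Publish the coefficients themselves, giving failures and spread within seeds separately from those between seeds.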